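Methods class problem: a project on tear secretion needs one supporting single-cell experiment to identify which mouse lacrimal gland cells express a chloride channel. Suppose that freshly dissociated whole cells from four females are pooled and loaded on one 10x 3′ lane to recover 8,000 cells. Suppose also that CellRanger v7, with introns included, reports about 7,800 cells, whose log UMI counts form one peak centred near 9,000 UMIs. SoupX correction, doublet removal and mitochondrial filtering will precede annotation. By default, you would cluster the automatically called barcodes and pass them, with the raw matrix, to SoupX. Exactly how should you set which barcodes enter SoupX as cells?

We want to avoid assigning the channel to the wrong cell type, so let's trace how cell calling could cause that. Lacrimal acinar cells are fragile and rich in secretory transcripts, and their breakage can load empty droplets with enough RNA to be called as cells. We might then annotate a cluster of soup, which SoupX would have treated as real cells because we told it to.

If that were happening on a large scale, we would expect far more calls than we loaded for, or a second peak or shoulder at low UMI counts. We have about 7,800 calls against a target of 8,000, with one peak near 9,000 UMIs. For empty droplets to make up much of that peak, they would need cell-sized libraries and would also have to replace missing cells almost one for one. That is an unlikely coincidence. Including introns can help bare nuclei pass the threshold, but a large population of them should also show up at lower counts.

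We could instead be losing real cells with little RNA. CellRanger's second calling step already rescues low-count barcodes whose profiles differ from the background. It may still miss some neutrophils, but the acinar, ductal and myoepithelial cells most relevant to secretion should pass comfortably. SoupX estimates the background from droplets with fewer than about 100 UMIs, so a few missed cells would scarcely affect it. Ambient channel transcripts inside genuine cells, doublets and damaged cells are what our planned downstream steps address, and a stricter manual cutoff would mainly risk discarding small, healthy cells.

With these numbers, miscalled barcodes pose little risk to our conclusion. We use CellRanger's filtered barcodes unchanged as the cells, cluster them, and pass them and their cluster labels to SoupX with the full raw matrix.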